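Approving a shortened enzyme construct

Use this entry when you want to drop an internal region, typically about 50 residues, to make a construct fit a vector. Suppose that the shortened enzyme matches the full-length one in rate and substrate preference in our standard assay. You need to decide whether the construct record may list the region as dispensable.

1. Check which way the result points. Large deletions can mislead when they abolish activity, because the lost function may lie in an intact neighbor, as is known for one adenoviral E1A activity. Here the activity survives.

2. File the comparison with its full-length and blank controls, since these document that the enzyme works without the region.

3. Skip finer deletions, fragments and spacer replacements, because there is no loss to locate.

4. Name the assay, since the conclusion applies to what you measured, and record the region as dispensable in it.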